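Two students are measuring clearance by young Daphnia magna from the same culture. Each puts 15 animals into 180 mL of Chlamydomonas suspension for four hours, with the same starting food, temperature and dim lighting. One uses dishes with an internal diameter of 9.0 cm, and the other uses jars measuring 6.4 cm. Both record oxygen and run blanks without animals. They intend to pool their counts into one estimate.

Question 1. Should they expect the same clearance?

No. Water depth is volume divided by base area, giving 2.8 cm in the dishes and 5.6 cm in the jars. Depth divided by diameter is therefore about 0.3 and 0.9. Expect lower clearance in the jars, where animals tend to rest more, swim more slowly and probably encounter fewer cells. Pooling would blend two different rates.

Question 2. Would matching oxygen readings and blanks justify pooling?

It would not. Blanks account for what algae do without grazers, whereas shape alters what the grazers do, even with ample oxygen. Rescaling by swimming speed is also unsound, because its relationship with clearance is only a correlation.

Question 3. What should they do instead?

They should agree on one depth-to-diameter ratio. To relate their existing measurements, they should run both shapes together, with about six grazed vessels and six blanks each. They can then compare clearance, V × ln(Cc/Cg)/(Nt), using volume V, final blank and grazed densities Cc and Cg, animal number N and duration t.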